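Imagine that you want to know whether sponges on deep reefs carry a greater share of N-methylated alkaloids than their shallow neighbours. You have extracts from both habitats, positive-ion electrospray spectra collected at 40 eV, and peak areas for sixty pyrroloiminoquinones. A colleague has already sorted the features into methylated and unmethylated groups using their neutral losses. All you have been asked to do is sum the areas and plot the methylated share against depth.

Rebuild those two groups before you add up anything. Identify each feature's class from its fragments, then ask whether its precursor and its core fragments both sit one CH₂, 14.0157 Da, above those of the unmethylated parent. For the makaluvamine core, that means 202.0975 in place of 188.0818. A match to an N-methyl reference spectrum also counts. Allow for mass bias and bromine, and remember that O-methyl, S-methyl or a side chain could supply the carbon.

Why redo your colleague's work? At this energy, pyrroloiminoquinones with no methyl at all can expel •CH₃ and CH₄, apparently by rearranging. If methyl-free makaluvamine I dominates your deep sponges, sorting by those losses puts its whole peak area in the wrong column, and your trend could reverse.

So plot three shares: putative N-methyl, putatively unmethylated and unassigned. Expect many discorhabdins in the last, since they have no established N-methyl marker. And because the evidence for this scheme is thin, first check that it distinguishes makaluvamine I from N-methylated makaluvamine A on your instrument.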